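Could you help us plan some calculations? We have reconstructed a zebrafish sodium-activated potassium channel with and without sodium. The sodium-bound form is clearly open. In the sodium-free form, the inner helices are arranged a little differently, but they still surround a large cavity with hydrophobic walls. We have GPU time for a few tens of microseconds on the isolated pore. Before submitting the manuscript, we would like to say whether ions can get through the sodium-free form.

Your budget should be enough. The choice that matters most is to measure current with no position restraints on the protein. People often fix an isolated pore's backbone to stay faithful to the map, but a movement of only a couple of ångströms can let the lining turn more hydrophobic and drive water out. Prevent that movement and a pore that would carry very little current can look fully open. Freeing just the side chains is not enough.

Put both forms through the same sequence.

First, minimize and equilibrate for approximately 50 ns, restraining the backbone at 1000 kJ/mol/nm² while the cavity hydrates.

Second, release the protein completely and leave the voltage off for a minimum of 200 ns. Plot cavity waters, Cα distances across the inner helices, orientations of lining residues and hydrogen bonds at the hinge. Keep going while any of them drifts.

Third, still unrestrained, collect five to ten trajectories of about 1 µs at 300 mV with 1 M KCl. Apply E = V/Lz, using the box height for Lz. Convert N net passages over time t to current with I = Ne/t.

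Fourth, validate. Accept only mild, repeatable narrowing that keeps all four subunits assembled and does not appear in the open form. Lipid tails entering between subunits can cause spurious drying or collapse. Should that happen, put dummy atoms in the cavity with a weak repulsion for tail carbons alone, make sure hydration and current agree with unmodified trajectories that lipids never entered, and mention the entry in the paper. Hydration should also be similar at 150 mV in 0.15 M salt.

Describe the relaxed pore as non-conducting if water and current are both well under the open values. It may still hold around half of bulk water density. Optional runs with the inner helices restrained will quantify the effect of release. Present deposited and relaxed models separately, and leave open whether the physiological gate involves the filter or a bundle crossing.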